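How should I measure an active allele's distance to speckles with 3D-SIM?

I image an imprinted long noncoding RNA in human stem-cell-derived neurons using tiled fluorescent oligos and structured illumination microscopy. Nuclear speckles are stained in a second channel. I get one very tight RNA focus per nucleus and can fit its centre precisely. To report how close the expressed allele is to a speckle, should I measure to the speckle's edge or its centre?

Add DNA FISH for the locus before you measure either. Super-resolution locates the RNA precisely, but a tight focus can be accumulated transcript micrometres from its gene. Evidence for this is limited, and being noncoding does not predict it, so check your transcript in your neurons.

Hybridize biotinylated probes without denaturing, then develop with tyramide to preserve the signal. Run an RNase control and, ideally, a transcript known to remain at its gene. Permeabilize again briefly, denature, and hybridize the locus probe in a separate colour.

Where both alleles are visible, find the centre-to-centre distance from the focus to the closer one: d = √(Δx² + Δy² + Δz²). Choose a cutoff suited to your resolution and confirm that the control transcript passes. Report the distribution and the fraction passing, with multifocal nuclei scored separately.

If foci reliably adjoin a locus, let the RNA identify the allele and measure from its DNA signal to the nearest speckle edge. If many do not, find another validated tag, because the closer allele need not have made that RNA. Without the DNA step, you can report only RNA-to-speckle distances.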